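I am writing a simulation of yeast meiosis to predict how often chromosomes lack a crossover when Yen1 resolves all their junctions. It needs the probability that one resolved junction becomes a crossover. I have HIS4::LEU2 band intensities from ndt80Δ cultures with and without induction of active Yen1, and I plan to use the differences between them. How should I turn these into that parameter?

Those differences would inflate it. Arrested cells keep forming breaks, and Yen1 probably consumes early intermediates that yield noncrossovers in your control, hiding its own noncrossover output.

Remeasure in a Rec104 anchor-away strain. Allow seven hours for junctions to accumulate, stop breakage with 1 µg/mL rapamycin, and induce once background products plateau, about an hour later. Verify that plateau with rapamycin alone. Using gains since induction, set your probability to crossovers / (crossovers + noncrossovers). Expect about one half, and simulate a range, because one hotspot gives only a rough estimate.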